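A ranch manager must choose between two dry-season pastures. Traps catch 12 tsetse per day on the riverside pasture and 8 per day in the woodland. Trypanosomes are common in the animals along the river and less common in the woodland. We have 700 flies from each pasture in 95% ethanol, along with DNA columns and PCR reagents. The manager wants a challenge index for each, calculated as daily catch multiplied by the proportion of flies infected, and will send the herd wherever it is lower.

The index depends on what makes a fly test positive. It may be infected, or it may simply have swallowed parasites.

A fly feeding every f days takes 1/f meals daily. If a small fraction q contains trypanosomes, and their DNA stays detectable for w days, the share positive from residue is roughly q × w / f.

You control w by choosing the tissue. It is reportedly up to eight days in the abdomen, but 24 hours in the head. Suppose f is 4, and q is 0.08 by the river and 0.01 in the woodland. Whole flies could gain about 16 and 2 percentage points. If true prevalences were 3% and 8%, indices of 0.36 and 0.64 would appear as roughly 2.3 and 0.8, sending the herd to the worse pasture. Heads would give about 0.6 and 0.66, leaving much less distortion, though still some.

So leave the abdomen out:

1. Score wing fray for age, then cut off each head with its proboscis, using a fresh blade. Store the body separately.
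2. Freeze the tube in liquid nitrogen, crush the head, purify on a column and elute in about 60 µL.
3. Run ITS1 PCR, scoring T. vivax, T. congolense and T. brucei. Heads contain foregut and salivary ducts, and yield T. brucei far more often than gland dissections suggest. The same DNA serves for Sodalis haemolysin PCR.
4. Check negatives with a tsetse PCR and sequence representative positives.
5. Multiply daily catch by head positivity for each parasite, and compare the pastures with confidence intervals.

Tell the manager that head positivity is a proxy. It can reflect yesterday's meal, misses infections confined to the midgut and does not prove transmissibility. The clearance times are preliminary, so test some paired abdomens to see how much tissue choice matters locally. Extra positives there may be residue or immature infections.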